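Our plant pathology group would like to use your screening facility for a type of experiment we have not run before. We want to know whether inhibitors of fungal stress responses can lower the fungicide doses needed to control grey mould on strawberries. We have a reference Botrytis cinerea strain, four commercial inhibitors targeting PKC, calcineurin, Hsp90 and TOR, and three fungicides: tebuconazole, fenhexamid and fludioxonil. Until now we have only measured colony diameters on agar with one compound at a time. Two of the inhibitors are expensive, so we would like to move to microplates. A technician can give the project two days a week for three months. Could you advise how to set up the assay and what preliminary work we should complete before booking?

We suggest a 96-well spore growth assay, followed by dose grids and then fruit tests. Please complete the first two steps before booking.

1. In weeks 1 to 3, standardise growth. Filter conidia from 10 to 14 day cultures and try 10,000 to 100,000 per mL in 100 µL of half-strength potato dextrose broth. Incubate unshaken in a humid box at 20 to 22°C. Read OD600 at 48 and 72 hours, at several points per well because mycelium grows unevenly. Aim for variation below 15%.

2. In weeks 4 to 6, measure EC50s for all seven compounds in three runs, with blanks and constant DMSO of at most 1%.

3. In weeks 7 to 10, run the twelve pairs as 6 by 8 grids, including single agents, with twofold steps around each EC50. Three repeats take 36 plates. For inhibitors inactive alone, start from about 20 µM. Prioritise pairs showing Bliss synergy and a fourfold fungicide reduction.

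4. In weeks 11 to 13, test the best two on wounded strawberries against untreated and single-agent controls.

If absorbance proves noisy, use germ tube length, as tebuconazole and fenhexamid inhibit elongation more than germination. Start sporulation plates weekly, and send us your dose curves and plate maps when booking so we can agree spore containment.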